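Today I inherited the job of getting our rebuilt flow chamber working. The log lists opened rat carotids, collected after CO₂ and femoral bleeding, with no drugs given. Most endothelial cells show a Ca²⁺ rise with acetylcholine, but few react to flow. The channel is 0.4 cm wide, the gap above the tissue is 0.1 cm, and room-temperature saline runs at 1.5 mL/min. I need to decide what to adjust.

This pattern would make me question the euthanasia agent if the rats had received pentobarbital, since some formulations leave a lasting block of flow signalling while sparing the acetylcholine response. These animals had only CO₂. I can leave collection as it is and troubleshoot the chamber in the ordinary way.

The acetylcholine response argues against serious damage or poor loading, so I will start with the stimulus. Shear is 6ηQ/(wh²). Viscosity η is about 0.01 poise, flow Q is 0.025 cm³/s, width w is 0.4 cm, and gap h is 0.1 cm. That gives about 0.38 dyn/cm², far below the 2–2.5 I want.

Raising flow to 9 mL/min would give 2.25 dyn/cm². I will collect timed outflow to confirm delivery, and look for leaks and bubbles. I will also make fresh saline with 5 mM glucose and 2 mM pyruvate. Then I will run flow without agonist twice, 20 minutes apart, and test 100 nM acetylcholine separately. If nearly all cells respond to both flow periods, the chamber is ready.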